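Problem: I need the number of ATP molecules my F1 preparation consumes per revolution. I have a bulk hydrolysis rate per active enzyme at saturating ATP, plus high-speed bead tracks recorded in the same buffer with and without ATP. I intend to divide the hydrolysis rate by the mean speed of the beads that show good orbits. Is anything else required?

Likely trouble: The denominator may be too small. Good orbits can belong to a slow minority, whereas the bulk assay averages over all active enzymes. A speed that is a fifth too low inflates ATP per turn by a quarter, which could be mistaken for wasted hydrolysis. Adding blurry beads to an angle count also reads low, because false center crossings erase revolutions.

Remedy: Reselect and remeasure spectrally. Discard doublets and jumping tracks, then split each remaining bead's x + iy power spectrum into forward F and backward R. Calculate sum(F − R)/sum(F + R) between a drift cutoff (the lower of 10 Hz and 5% of typical speed) and half the frame rate. Take the speed from the center of a Gaussian fitted to F − R during the longest spinning stretch. Begin with minimum scores of 0.15 overall and 0.2 while spinning, and at least 80% of the difference area in the Gaussian. Raise these until ATP-free beads rarely pass. Divide by the accepted beads' mean speed.

Check: The bias is poorly characterized across setups, so compare spectral speeds of your original beads and the newly admitted ones. Also confirm that bead drag is not limiting rotation.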